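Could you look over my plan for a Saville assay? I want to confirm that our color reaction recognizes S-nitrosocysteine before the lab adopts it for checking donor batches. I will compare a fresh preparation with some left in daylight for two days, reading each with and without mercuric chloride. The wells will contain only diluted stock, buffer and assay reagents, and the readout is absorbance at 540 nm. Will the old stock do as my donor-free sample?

The usual approach is to let the donor decay and call the remainder a negative control, and its flaw is that a solution without donor can still have biological activity. Two-day-old S-nitrosocysteine kept in light and air almost abolishes receptor-stimulated [35S]GTPγS binding in rat brain sections. In that kind of experiment it has to be tested as a separate treatment, beside buffer and equally aged vehicle.

Your wells contain only chemicals, however. There is no receptor response to suppress, and all you require of the old stock is that it lack S-nitrosothiol. You can follow the ordinary procedure.

1. Scan the old stock and confirm that its S-NO band near 335 nm has gone. Prepare the fresh stock just before use and shield it from light.
2. Dilute both stocks by the same factor into the linear range of the assay. Set up buffer blanks and nitrite standards alongside them.
3. Divide each sample between two sets of replicate wells. Add acidic sulfanilamide to one set, and the same reagent containing mercuric chloride to the other. Mercury cleaves the S-NO bond, making that group available to the color reaction.
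4. Add the naphthylethylenediamine coupling reagent, allow the same development time throughout, and read at 540 nm.
5. Subtract the matching blanks, then subtract each reading without mercury from its partner with mercury. Divide the difference by the slope of the standard curve and multiply by the dilution factor to obtain the S-nitrosothiol concentration.
6. Collect the plates and liquids as mercury waste.

Expect some color from the old stock in both sets, since it can contain nitrite. The paired subtraction accounts for that background. The fresh sample should show a clear mercury-dependent increase, while a fully decayed one should show essentially none.

Go ahead and use the old stock as your donor-free sample.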